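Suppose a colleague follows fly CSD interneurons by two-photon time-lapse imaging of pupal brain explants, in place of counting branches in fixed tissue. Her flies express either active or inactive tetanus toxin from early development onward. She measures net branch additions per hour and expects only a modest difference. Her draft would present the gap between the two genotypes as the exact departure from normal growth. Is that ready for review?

The draft needs another baseline. Inactive toxin can slightly alter this neuron's adult branching, on thin evidence and for unknown reasons, so a shifted growth rate is a risk worth checking. If her control moves in the same direction as the active toxin, she will underestimate the departure from normal, however good the movies are.

She should keep both genotypes, rear reporter-only flies with the same driver alongside them, and score the movies blind. She should then give confidence intervals for all three comparisons and quote active toxin against reporter-only as the departure from normal.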